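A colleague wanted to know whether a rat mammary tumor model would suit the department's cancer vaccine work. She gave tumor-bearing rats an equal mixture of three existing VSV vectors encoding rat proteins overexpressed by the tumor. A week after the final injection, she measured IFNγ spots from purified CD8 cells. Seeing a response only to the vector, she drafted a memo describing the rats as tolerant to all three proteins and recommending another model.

The memo is premature. One week is right for antiviral cells, but self-reactive CD8 cells may become detectable only weeks later, particularly when vectors share a dose. She should assay another cohort around 30 days after the final injection, against rats given the same total dose of irrelevant vector and sampled that day. Proteins that remain negative deserve an individual test at full dose. The slow rise rests on limited mouse evidence and may differ in rats, so she should run a day 10 cohort too and compare.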